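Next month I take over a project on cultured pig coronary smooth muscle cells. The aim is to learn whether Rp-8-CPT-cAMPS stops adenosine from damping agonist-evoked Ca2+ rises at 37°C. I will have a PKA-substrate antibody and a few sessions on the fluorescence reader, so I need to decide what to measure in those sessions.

Letting blots stand in for Ca2+ measurements would save reader time, but it could give me the wrong answer. In cultured human aortic smooth muscle at 20°C, this antagonist at 1 mM cuts phosphorylation while PGE2 and 8-Br-cAMP keep their full capacity to suppress Ca2+ signals. Their curves move about threefold rightward. My species, receptor and temperature differ, so I must check whether that carries over.

Most of my reader time should go to complete adenosine curves with and without 1 mM antagonist, since a top dose alone could hide a shift. I will extract each maximum and half-maximal concentration, then divide the inhibited concentration by the control one for the fold change.

Sister wells will supply blots for no agonist, half-maximal adenosine, maximal adenosine and a phosphorylation-matched dose of 8-Br-cAMP, each with and without antagonist. Diminished bands beside an undiminished maximum would show the same split in pig cells.

I will keep separate predictions for the two assays and reserve my first session for the curves.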